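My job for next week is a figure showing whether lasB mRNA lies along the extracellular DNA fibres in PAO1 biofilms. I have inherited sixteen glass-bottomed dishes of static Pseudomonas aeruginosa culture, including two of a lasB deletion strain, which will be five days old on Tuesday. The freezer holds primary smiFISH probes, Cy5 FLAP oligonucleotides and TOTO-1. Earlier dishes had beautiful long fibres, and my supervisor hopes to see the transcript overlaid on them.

Preserving those fibres perfectly would cost me the answer. Their DNA is complexed with the RNA, probably by base pairing, and keeps probes off it. I have to sacrifice a little structure through a mild DNase I treatment.

On Tuesday I'll gently rinse four wild-type dishes, with no fixative or permeabilisation. They get 0, 0.02, 0.05 and 0.1 mg/mL RNase-free enzyme, respectively, at 37°C for 30 minutes. My buffer is 100 mM Tris (pH 7.5) and 25 mM MgCl2, plus CaCl2.

Next come a single rinse with nuclease-free water and 15 minutes in freshly made 40% formamide/1× SSC at 22°C. I'll anneal the primary probes to the FLAPs beforehand, put 100 µL of hybridisation mix on each dish, and leave them sealed in a dark box at 37°C overnight.

On Wednesday I'll wash carefully and give them 15 minutes in 2 µM TOTO-1. Dead cells will be glaring, so I must set contrast on the fibres. For each dose I'll note Cy5 intensity, fibre continuity and the Manders coefficient, dividing Cy5 intensity in TOTO-1-positive pixels by all Cy5 intensity after thresholding.

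That is the real decision. I expect little from the untreated dish and clear signal somewhere from 0.05 to 0.1 mg/mL. The top dose may score best while breaking up the fibres, so I want the lowest that gives convincing labelling along continuous ones. A new enzyme batch means a new series.

Since I won't know the winner on Tuesday, I'll run deletion, scrambled, FLAP-only and sense-probe dishes alongside at both likely doses. Left undigested, they would be dark whatever their specificity. I'll do the same with ssrA, which should stay within cells.

The figure will pair an untreated panel for architecture with a digested panel for accessible lasB, and the legend will state the dose.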